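Why would a screen lose its best hits by waiting? Genes that strongly drive stem cells to differentiate act within a day, but those cells then divide slowly and die often while their neighbours multiply. Whenever unaffected cells replace affected ones, a late look understates the effect.

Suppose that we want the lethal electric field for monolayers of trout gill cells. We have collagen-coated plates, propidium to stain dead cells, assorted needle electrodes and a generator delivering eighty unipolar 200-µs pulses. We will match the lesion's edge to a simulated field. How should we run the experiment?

Here too, casualties sit beside healthy neighbours. Lesions in carcinoma monolayers can shrink overnight, probably as dead cells detach and survivors move in. The edge retreats into stronger field, inflating the threshold. Laboratories' results are mixed, so for fish cells this is a suspicion to test.

Start by staining at 2–4 hours, since staining within minutes counts cells that would reseal. Stain separate wells up to 24 hours, and adopt the time of the largest lesion after resealing.

Pulses this long can also coat a thin cathode with bubbles, altering the field unpredictably. Try a 1.2-mm cathode and a 0.5-mm anode, 2.2 mm between centres, watch for gas during your strongest train, and measure at the anode.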